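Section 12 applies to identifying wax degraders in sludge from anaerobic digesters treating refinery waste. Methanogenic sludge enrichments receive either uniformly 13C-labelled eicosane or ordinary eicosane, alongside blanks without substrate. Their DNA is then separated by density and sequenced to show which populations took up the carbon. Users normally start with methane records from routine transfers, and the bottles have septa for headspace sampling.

Methane production from fully labelled long-chain alkanes can trail the controls by many weeks, despite small ordinary isotope effects.

1. Allow twice the usual incubation time, because routine records may underestimate it.
2. Track methane in both treatments, because the limited evidence concerns hexadecane and your delay may differ.
3. Subtract blank methane and divide by theoretical yield (15.25 moles per mole of eicosane) to obtain conversion.
4. Harvest each treatment at the same conversion, however far apart the dates fall. Stopping both together risks scant heavy DNA and mismatched growth stages.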